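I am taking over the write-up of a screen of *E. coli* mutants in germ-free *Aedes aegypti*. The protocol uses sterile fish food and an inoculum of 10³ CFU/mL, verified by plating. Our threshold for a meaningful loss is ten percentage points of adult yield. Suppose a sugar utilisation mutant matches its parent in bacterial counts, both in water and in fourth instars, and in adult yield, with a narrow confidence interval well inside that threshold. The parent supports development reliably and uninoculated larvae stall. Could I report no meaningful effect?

The negative results I distrust are those obtained only with a heavy inoculum. At around 10⁸ CFU/mL, fatty acid degradation mutants produce as many adults as their parent, although they fall behind when started from few cells. Something comparable could conceivably happen with a sugar pathway, so the dose is the first thing I look at.

Here it is 10³ CFU/mL, and plating backs that up. There was never a heavy inoculum to hide a defect, and this is already the comparison I would have asked for.

The rest is ordinary interpretation. Reliable development with the parent and none without bacteria would show that the assay works. Matching counts would give me no growth or colonisation problem to pursue. The interval would exclude the loss we agreed matters, which says more than a nonsignificant test does. Adding a dense culture would contribute nothing to this particular claim.

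I would give the difference in yield with its interval and report no meaningful effect of the mutation at 10³ CFU/mL on our fish food diet.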